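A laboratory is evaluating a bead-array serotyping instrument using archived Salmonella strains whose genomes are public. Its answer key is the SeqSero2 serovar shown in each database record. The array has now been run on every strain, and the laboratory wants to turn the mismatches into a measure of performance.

A call depends on the strain, input data, software version and settings. Stored call S therefore need not equal your rerun L. Whenever array result A equals L but differs from S, the instrument takes the blame. If a whole lineage shifts, such cases can dominate the mismatches.

Hence, rerun SeqSero2 and compare matches(A,S)/N with matches(A,L)/N across N strains. A cgMLST label cannot arbitrate, since the nearest reference may have different antigens. Instead, build the disputed antigen gene's tree with confirmed references, cluster the genomes, and relabel where both support L.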